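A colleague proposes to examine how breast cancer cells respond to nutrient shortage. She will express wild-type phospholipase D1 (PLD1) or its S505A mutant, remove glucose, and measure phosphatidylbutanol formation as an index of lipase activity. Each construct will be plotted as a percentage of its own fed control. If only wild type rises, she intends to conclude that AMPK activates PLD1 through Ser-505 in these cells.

The assay is suitable, but the mutant and the plot should change. S505A appears to lose basal lipase activity altogether, a claim that rests on casual observation. If it holds, her mutant samples would contain only the cells' own background activity. They would lack the wild-type construct's response whether or not phosphorylation controls it, and setting every fed value to 100% would conceal the reason.

She should use S505Q. It blocks AMPK phosphorylation and retains basal activity, yet does not respond to glucose removal. Wild-type activity roughly doubles in HEK-293 cells, though she will need to measure the increase in her own line.

She should also sequence the entire construct, add an empty-vector control and blot for expression. Fed activities should be shown after vector subtraction, at matched expression, before any normalization. Keeping S505A in that comparison would show her whether it really is inactive.

I would approve the plan with S505Q as the test mutant, and accept her conclusion if it loses phosphorylation and stimulation while keeping normal fed activity.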